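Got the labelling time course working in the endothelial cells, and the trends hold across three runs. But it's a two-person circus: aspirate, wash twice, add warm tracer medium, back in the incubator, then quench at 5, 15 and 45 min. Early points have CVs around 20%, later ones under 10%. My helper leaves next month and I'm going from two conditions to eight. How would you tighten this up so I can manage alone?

Give each time point its own plate and stagger the starts so that no two steps coincide. Most of your early scatter is probably timing and cooling, since 30 seconds is a tenth of a 5 minute pulse.

Handle six wells at a time on a 37°C block, adding and removing medium in the same order, 15 seconds apart. Refresh with matched unlabelled medium an hour beforehand, then replace the two washes with one quick warm rinse. Equilibrate the tracer medium in the incubator and use a repeater pipette, aiming at the wall to spare the monolayer.

Start a 45 minute plate at time zero and a 15 minute plate at 5 minutes, then run the 5 minute plate from 25 to 30. To quench, aspirate, add 80% methanol at dry ice temperature and park the plate on dry ice, leaving all scraping until the end. Run four conditions per block, reshuffling between days and including a shared control.

Rehearse once with your current two conditions while your helper can record actual times. If early CVs stay high, check peak intensities, because weak labelled signals need more material or a 10 minute point. If handling is still the limit, add an equal volume of tracer medium without washing, and correct for the lower enrichment measured in the medium.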